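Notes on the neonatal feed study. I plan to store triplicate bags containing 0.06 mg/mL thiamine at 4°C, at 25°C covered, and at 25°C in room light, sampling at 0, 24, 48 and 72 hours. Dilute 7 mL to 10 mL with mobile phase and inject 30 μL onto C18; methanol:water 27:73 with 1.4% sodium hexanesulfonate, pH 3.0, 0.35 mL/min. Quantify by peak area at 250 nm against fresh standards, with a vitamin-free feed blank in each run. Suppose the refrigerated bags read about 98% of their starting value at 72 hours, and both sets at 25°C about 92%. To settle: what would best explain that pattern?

Our detector responds to anything absorbing at 250 nm at thiamine's retention time. The vitamin-free blank checks the feed ingredients, but it cannot reveal thiamine's own breakdown products. Could those be hiding under the peak?

Oxidation products such as thiochrome and thiamine disulfide do absorb ultraviolet light, as do cleavage fragments. However, they differ from thiamine in charge, size or shape, so ion-pair chromatography at pH 3 should generally separate them. To conceal a large loss, a major product would have to match both its retention and much of its absorbance. That is unlikely, and any overlap would tend to shrink the apparent loss. A deliberately degraded sample would check this directly.

Now imagine there were no degradation at all. We would expect every set to stay near 100% against fresh standards. Calibration drift would move the sets together, while evaporation would raise the warm readings. Neither produces our pattern.

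We have about 2% loss in the cold and 8% at 25°C, roughly a fourfold rate difference over 21 degrees. That is reasonable for ordinary chemical breakdown, although the 2% is close to assay precision. If room light contributed appreciably, the exposed bags should fall below the covered ones, and they do not.

The best explanation is slow, temperature-dependent thiamine degradation, with no detectable contribution from room light over 72 hours. Refrigeration leaves about 0.059 mg/mL, against 0.055 mg/mL at 25°C. These readings alone do not identify the reaction responsible.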